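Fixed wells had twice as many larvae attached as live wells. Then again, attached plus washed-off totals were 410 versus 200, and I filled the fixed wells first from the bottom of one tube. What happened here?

You almost certainly loaded twice as many larvae into the fixed wells. They settled in the tube, so the first aliquots from the bottom were the most concentrated. The totals differ 2.05-fold and attachment differs about twofold, so the proportion attached is essentially the same, with no sign of a fixation effect.

For this run, report attached divided by attached plus washed-off for each well. I'd repeat it before claiming equivalence, since treatment was tied to both loading order and density.

1. Resuspend gently before every aliquot and draw from mid-depth with a wide-bore, low-retention tip.
2. Alternate or randomise live and fixed wells, so any drift affects both equally.
3. Count spare aliquots at the start, middle and end to confirm even delivery.
4. Keep counting the washed-off larvae, and treat wells as your replicates within each run.

If they settle too quickly to pipette evenly, count out a separate batch for each well.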